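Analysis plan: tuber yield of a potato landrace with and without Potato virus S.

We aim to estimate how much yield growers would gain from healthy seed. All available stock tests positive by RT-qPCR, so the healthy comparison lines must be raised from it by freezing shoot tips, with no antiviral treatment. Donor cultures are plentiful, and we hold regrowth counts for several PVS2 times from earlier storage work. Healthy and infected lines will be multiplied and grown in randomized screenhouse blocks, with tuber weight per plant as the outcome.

The comparison requires clean founders, which the exposure giving the best regrowth is unlikely to supply. Shorter soaks, moderately longer soaks and soaking without freezing also tend to leave this virus behind. We will therefore pilot 120, 135 and 150 minutes in PVS2 at 22°C, followed by freezing, and treat well over 180 tips at the time where only about 3–5% form organized shoots. Because that target is thinly supported, a line will enter the healthy group only after negative RT-qPCR results at three months and after three further greenhouse months.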